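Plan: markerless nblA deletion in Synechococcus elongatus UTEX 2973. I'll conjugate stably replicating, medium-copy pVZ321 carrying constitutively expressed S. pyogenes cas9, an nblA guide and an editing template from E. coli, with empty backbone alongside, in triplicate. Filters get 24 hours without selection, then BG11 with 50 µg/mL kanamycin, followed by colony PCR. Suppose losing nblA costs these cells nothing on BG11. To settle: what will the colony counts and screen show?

If losing nblA is harmless, any shortage of colonies must come from the procedure or the construct. The filters, BG11 and E. coli donors are common to both matings. Donors can persist and contribute template DNA to colony PCR, so restreaking and primers outside the homology arms are needed, but donors should not selectively suppress the editing construct. Kanamycin could kill recipients before resistance develops, although 24 hours of recovery should be ample for this fast-growing strain, and the empty backbone tests that directly.

The guide directs cutting of multiple chromosome copies, killing cells that fail to repair them. With a template present, that alone should leave a reduced population enriched for deletions. This expectation, however, assumes that Cas9 becomes inert once its target is gone.

That assumption is poor in S. elongatus, where sustained S. pyogenes Cas9 expression is toxic even without a targeting guide. The backbone maintains several copies of the gene, the promoter keeps it active, and kanamycin kills cells that lose the plasmid. Even a correctly edited cell therefore remains exposed throughout colony formation. Because this burden acts over many generations, it is likely to dominate the outcome.

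The empty backbone should give plentiful colonies, while the Cas9 construct should give none or only a handful in all three matings. There will be little to screen, and rare survivors are likely to carry inactivated cas9 and wild-type nblA, although an occasional edit is possible. This would say nothing about whether nblA is essential. A cas9-only plasmid would distinguish protein toxicity from guide-directed killing. To obtain the deletion, use transient Cas9 expression or the better-tolerated Cas12a with a redesigned guide, then confirm complete segregation and cure the plasmid.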